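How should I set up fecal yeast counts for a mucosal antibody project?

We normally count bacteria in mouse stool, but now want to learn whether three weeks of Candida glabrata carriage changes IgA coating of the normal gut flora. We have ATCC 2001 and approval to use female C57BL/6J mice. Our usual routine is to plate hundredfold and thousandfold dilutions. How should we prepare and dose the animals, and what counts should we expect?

Start with a pilot on plain water, and plate undiluted samples. Many Candida protocols use antibiotics to raise counts, but even one drug would alter the bacteria whose coating you want to measure.

Untreated mice can carry this yeast for three weeks at around 10³ CFU/g, mainly in the cecum. Your usual dilutions would miss that. Support for lasting carriage comes from just one facility, however. In other hands the yeast can vanish within a week at similar doses, or mostly within two weeks at a much lower dose. Nobody knows why, so check it in your own animal room:

1. Acclimate eight-week-old females in several filter-top cages. Give standard chow and plain water from arrival, with no antibiotics or immunosuppressants.
2. Gavage 10⁸ wild-type cells once on day 0. House controls given buffered saline separately.
3. Collect each animal's stool on days 1, 3, 7, 10, 14, 17 and 21. Early positives may just be inoculum passing through.
4. Weigh, homogenize and plate on chromogenic Candida agar, always including undiluted material. Culture the cecum on day 21 too.
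5. Calculate CFU/g as colonies × dilution factor × homogenate volume ÷ (plated volume × grams of sample). With 50 mg in 1 mL and 0.1 mL plated, one colony means 200 CFU/g, and 10³ CFU/g gives only five. Use less buffer or extra plates for such sparse counts.
6. Report the fraction positive alongside log CFU/g.

Go ahead if most mice plateau and are still positive on day 21, with negative controls. Otherwise, check inoculum viability and your detection limit, but be ready to accept that they cleared it. Ampicillin at 1 mg/mL in the water is then a fallback, although you would be studying IgA against an altered flora.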